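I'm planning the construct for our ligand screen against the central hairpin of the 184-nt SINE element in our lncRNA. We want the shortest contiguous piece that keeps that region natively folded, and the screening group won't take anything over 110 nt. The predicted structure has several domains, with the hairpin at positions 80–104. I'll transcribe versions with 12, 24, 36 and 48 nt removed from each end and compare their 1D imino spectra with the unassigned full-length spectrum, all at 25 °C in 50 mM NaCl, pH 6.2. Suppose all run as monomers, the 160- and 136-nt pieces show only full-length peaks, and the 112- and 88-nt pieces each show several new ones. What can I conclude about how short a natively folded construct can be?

Your four pieces span positions 13–172, 25–160, 37–148 and 49–136. The first two show only full-length peaks, which is reasonable evidence that they retain native pairing, although both exceed the screening limit. Matched buffer and temperature make solution conditions an unlikely source of the new peaks, and monomeric behaviour argues against dimers. A fresh helix end could shift an imino or two, but several new peaks make some rearrangement plausible.

Without assignments, though, you cannot place that rearrangement in the central hairpin. It could lie entirely in the flanks.

Length is also not the only thing that changes between 136 and 112 nt. You remove two particular stretches, 25–36 and 149–160, and either might supply one strand of a helix. Its abandoned partner would then be free to pair elsewhere. Because the element has several domains, there is no reason their boundaries should lie symmetrically around positions 80–104. Equal trimming can cut through a necessary helix on one side while retaining a disruptive fragment on the other.

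A piece of the same length shifted along the sequence could therefore fold properly, and so could a much shorter one that removes the stranded nucleotides altogether. Finer symmetric trimming would not resolve this, since it keeps the same centre.

You can conclude that 136 nt is the shortest apparently native construct among those tested, but the series sets no lower limit on length. I would next make the largest self-contained predicted domain under 110 nt that includes 80–104, choosing the two ends independently so that they close a helix. Compare its imino spectrum with the full-length one, and if it matches, confirm the hairpin's pairing with an imino NOESY before screening. I am very sure your results would not rule out a short enough construct, but only moderately confident in this first design, because its boundaries rest on a predicted structure.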